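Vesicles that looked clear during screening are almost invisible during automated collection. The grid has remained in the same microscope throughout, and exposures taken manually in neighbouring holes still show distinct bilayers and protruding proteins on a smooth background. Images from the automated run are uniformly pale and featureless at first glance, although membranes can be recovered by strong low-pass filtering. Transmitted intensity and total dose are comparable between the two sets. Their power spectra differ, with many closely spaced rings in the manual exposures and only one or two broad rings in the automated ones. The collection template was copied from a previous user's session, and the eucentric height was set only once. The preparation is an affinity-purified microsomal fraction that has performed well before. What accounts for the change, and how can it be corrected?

The automated images were almost certainly taken too close to focus. Few, broad Thon rings mean low defocus, which removes the low-frequency contrast that makes vesicles visible. Fit the CTF of several images from each set and compare measured with requested defocus to separate these causes:

1. The inherited defocus range is too small. This is likeliest, and requested and measured values will agree. Set about -1.0 to -2.5 µm, or match your manual exposures, checking the sign and units for every acquisition area.
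2. Autofocus is inaccurate. The requested values will be sensible, but the measured ones offset. Put the focus area on foil beside the holes, remove any inherited offset, and check the autofocus calibration.
3. Specimen height varies across the grid. The error will change between squares or grow with distance from where you set the height. Reset eucentric height on every square, and autofocus after each stage move or about every 10 µm.

Before restarting, collect about ten automated images over two or three squares and confirm that they are within roughly 0.3 µm of target. If autofocus remains unreliable, focus manually on each square and ask the facility to recalibrate it.

There is no need to remake the sample. Keep the existing movies too, since those with reliable CTF fits may be usable after denoising for picking.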